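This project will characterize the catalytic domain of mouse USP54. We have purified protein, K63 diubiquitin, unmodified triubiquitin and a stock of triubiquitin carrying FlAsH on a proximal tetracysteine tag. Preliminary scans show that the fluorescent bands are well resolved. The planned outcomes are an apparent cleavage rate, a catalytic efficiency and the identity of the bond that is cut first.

We will replace the FlAsH stock with TAMRA-labeled chains and validate them against unmodified chains before tuning the enzyme concentration. FlAsH impairs USP54, so the existing stock could make the mouse protein look sluggish, and using more enzyme would conceal the error. The magnitude is not established, including for this ortholog, so no correction will be applied.

**Substrate.** The acceptor ubiquitin will have a short, single-cysteine tail in place of its last glycine, confining it to the proximal position. We will incubate 180 µM K63 diubiquitin with a tenfold excess of acceptor, E1, UBE2N/UBE2V1 and Mg-ATP at 37 °C until the diubiquitin is used up. Trimer purified by cation exchange will receive 1.1 equivalents of TAMRA–maleimide for one hour at room temperature in PBS with 1 mM TCEP. Quenching with 5 mM DTT, dialysis and size exclusion will follow.

**Acceptance criterion.** At an enzyme concentration chosen with unmodified chains, labeled and unmodified trimers must disappear at similar rates by Coomassie. Any lag will be investigated using undyed tagged chains and unmodified chains mixed with free dye.

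**Data collection.** Starting conditions will be 300 nM enzyme and 3 µM substrate at room temperature in PBS with 5 mM DTT. Samples spanning 1 to 60 minutes, shifted as needed to include low conversion, will be resolved on 4–12% Bis-Tris gels, scanned for TAMRA and then stained.

**Bond assignment.** Only early samples will be used. Fluorescent monomer with nonfluorescent dimer will be scored as proximal cleavage, and fluorescent dimer as distal cleavage.

**Kinetics.** Fitting the surviving trimer fraction to exp(−k_obs·t) will give the apparent rate. We will estimate kcat/KM by fluorescence polarization, using 50 nM substrate and about 0.06–4 µM enzyme, from the linear portion of k_obs plotted against enzyme concentration.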